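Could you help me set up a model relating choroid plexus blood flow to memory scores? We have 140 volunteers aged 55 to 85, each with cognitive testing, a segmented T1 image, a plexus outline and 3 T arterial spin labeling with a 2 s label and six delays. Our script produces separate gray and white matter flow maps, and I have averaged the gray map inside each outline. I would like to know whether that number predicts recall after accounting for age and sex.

Rebuild the predictor before testing it. Your two maps suggest that the script assigns no signal to cerebrospinal fluid (CSF). Labeled water does enter the fluid around the plexus, and ignoring it raises plexus estimates by about 30%, or nearer 40% with long labels and delays. Because CSF volume varies with atrophy, this error could create or conceal a link with memory.

Start from the difference images. Fit a Buxton curve plus an arterial component in each voxel, and subtract the arterial part. Confirm that the plexus is segmented as gray matter. Then, delay by delay, use least squares in 5×5 windows to express the signal as a weighted sum of gray, white and CSF fractions. Fit the kinetic model to the gray weights within a region spanning the plexus and adjacent fluid.

Now regress recall on that flow, age and sex. Do not add the CSF weight as an exchange marker, since arterial signal survives in it despite subtraction. The percentages are poorly established for older people, so report the association under both corrections and check whether their difference tracks ventricular volume.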